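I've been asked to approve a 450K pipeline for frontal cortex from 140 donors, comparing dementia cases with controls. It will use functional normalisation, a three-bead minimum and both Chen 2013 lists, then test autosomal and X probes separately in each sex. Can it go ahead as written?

I notice that the same lookup tables are serving chromosomes that many analyses discard. A table's silence can mean either that a probe is fine or that nobody assessed it, and the code keeps the probe in both cases.

That matters for our X results. Chen's cross-reactive table includes the sex chromosomes, but the polymorphic table has nothing on either, probably down to its reference version. We would call the X filtered while leaving in genotype effects that could pass for dementia associations.

So I won't approve it yet, since overall losses can't vouch for the X. I'll count each table's probes per chromosome and substitute a recent variant annotation with real X coverage. At allele frequencies above 1%, I expect about 150–180 X removals. I'll also have the pipeline log losses by chromosome and halt if the variant step removes no X probes.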